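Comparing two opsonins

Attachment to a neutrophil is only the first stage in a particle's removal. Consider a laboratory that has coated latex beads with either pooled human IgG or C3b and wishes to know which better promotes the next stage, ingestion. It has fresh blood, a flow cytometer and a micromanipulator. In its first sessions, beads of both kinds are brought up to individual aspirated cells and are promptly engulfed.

Let cells and beads meet freely in suspension before scoring ingestion. Under these conditions most bound IgG beads enter the cell, while many C3b beads stay on its surface. Micromanipulation can erase this difference, perhaps through firmer contact or cell handling, and is best kept for measuring pull-in speed and cortical tension.

Prepare beads with a covalent Atto647 oligonucleotide label and equal opsonin densities, low enough that uptake does not plateau. Run bare labeled beads alongside. Agitate about ten per cell in serum-free medium for 10–25 minutes at 37°C. Cool on ice, then treat paired aliquots for ten minutes with buffer or 1 µM complementary strand bearing BlackBerry Quencher, which darkens exposed beads. Fix and analyze by cytometry.

Provided the dye is equally bright inside cells, the fraction ingested is (Q/U − r)/(1 − r). Here Q and U are the quenched and unquenched means of all neutrophils after background subtraction, and r is the share of free-bead signal left after quenching. Counting positive cells is no substitute, as a single internal bead masks any number outside.

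Make comparisons donor by donor. The ranking may not extend to microbes, which can supply additional stimuli.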